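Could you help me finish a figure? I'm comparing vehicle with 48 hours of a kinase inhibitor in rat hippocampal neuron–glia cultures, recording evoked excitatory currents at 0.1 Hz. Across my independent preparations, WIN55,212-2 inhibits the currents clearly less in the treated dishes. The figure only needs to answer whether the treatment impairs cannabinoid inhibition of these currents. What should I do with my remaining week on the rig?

Finish the WIN55,212-2 (WIN) comparison you have started. WIN can mislead when its response is normal and someone concludes that CB1 is intact. In rat hippocampal cultures, at least one form of HIV Tat weakens 2-AG and THC responses at excitatory synapses without moving the WIN curve. That result isn't uniform across labs, so anyone with a normal curve should test those two agonists in their own cultures.

Your WIN response is already clearly weaker, so the impairment you are asking about is in plain view. Further agonists aren't needed to reveal it.

Spend the week completing any missing concentrations in treated and vehicle sister dishes, keeping stimulation and application times identical. Discard unstable recordings by the same rules in both groups. For each cell, calculate percent inhibition as 100 × (1 − current in WIN ÷ baseline current). Fit the curves, and estimate the group difference with culture preparation accounted for.

Then make the figure from WIN alone, and state that the treatment impairs cannabinoid inhibition of excitatory currents.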